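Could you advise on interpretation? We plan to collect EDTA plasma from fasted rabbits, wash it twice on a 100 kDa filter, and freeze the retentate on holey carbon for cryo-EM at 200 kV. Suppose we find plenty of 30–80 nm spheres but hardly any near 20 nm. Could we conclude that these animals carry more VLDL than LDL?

You would be comparing large and small objects through a layer crowded with other molecules. A transmission image superimposes the whole depth of that layer, and small objects vanish into the resulting texture first. Here the crowd is retained protein, so I suspect that your ratio would favour VLDL whatever the rabbits carry.

In human plasma, a 100 kDa filter keeps enough protein to obscure LDL even after washing. Good grids show VLDL, occasional small vesicles and only putative LDL. Check whether rabbit plasma does the same by imaging equal amounts of purified LDL in buffer and in your retentate. Masking should make the added particles harder to find in the retentate. A 35 nm size exclusion column won't rescue the ratio, since it depletes LDL along with the background. Report VLDL as present, and measure the proportions independently.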